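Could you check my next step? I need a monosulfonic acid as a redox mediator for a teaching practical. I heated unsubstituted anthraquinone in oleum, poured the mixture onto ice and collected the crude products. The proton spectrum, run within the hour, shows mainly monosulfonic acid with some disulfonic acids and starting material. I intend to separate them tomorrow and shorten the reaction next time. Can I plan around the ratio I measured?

Yes, you can. An early ratio misleads when a hydroxyl-rich ring, such as emodin's, sheds its extra sulfonic acid groups within hours of leaving oleum. Your anthraquinone has no hydroxyls, and its carbonyls deactivate the rings. Its sulfonic acids need forcing conditions to desulfonate, so a night at room temperature will not change them. Divide each resolved integral by its proton count to estimate the molar proportions. Filter the insoluble starting material from an aqueous solution, salt out the sodium monosulfonate and recrystallize it. Stopping at lower conversion next time should reduce disulfonation.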